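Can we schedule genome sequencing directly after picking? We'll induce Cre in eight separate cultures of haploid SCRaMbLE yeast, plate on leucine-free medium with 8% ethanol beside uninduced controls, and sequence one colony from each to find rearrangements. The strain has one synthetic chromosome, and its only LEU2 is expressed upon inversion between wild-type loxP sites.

You needn't fear sequencing siblings, since the cultures are independent. I did pause over picking survivors of a harmful manipulation, because cells without the intended change can dominate. Hamster cultures meant to lack heparan sulfate, for instance, can be taken over by producers of unknown origin. In SCRaMbLE, cells untouched by Cre are probably favoured, and ethanol alone can yield mostly unrearranged colonies despite blank controls.

Those cells must be able to grow on your plates, though, and yours will starve for leucine. Your colonies will carry an inherited record of Cre activity, which on the limited evidence enriches strongly for rearrangement. It isn't a guarantee, but the sequencing itself will give each genotype. Book the run and send all eight.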